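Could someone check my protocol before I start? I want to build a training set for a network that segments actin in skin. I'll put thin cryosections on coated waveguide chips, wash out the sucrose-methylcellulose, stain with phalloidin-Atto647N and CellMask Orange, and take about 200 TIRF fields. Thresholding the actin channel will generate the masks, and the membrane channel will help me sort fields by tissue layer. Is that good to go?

You're treating brightness as ground truth in a sample that has met more than one dye. Dyes in combination can leave marks that they wouldn't leave separately, and a threshold keeps anything bright enough, especially material sitting on the illuminated surface.

Your masks would then include deposits, and the network would learn to call them actin. It might even score well, because the test masks would contain the same mistake.

So change the staining first. On waveguide chips, phalloidin plus CellMask gives dense bright spots that you don't get from phalloidin alone. People tend to accuse Atto647N, but the Atto565 conjugate does it too. The problem is the pairing, for reasons still unknown.

Make your training images from sections given phalloidin at about 1:100 for 15 minutes, with no membrane dye. Put adjacent sections on other chips with CellMask at 1:2,000, bleach their chip-bound background through the waveguide until it flattens, and use those to identify layers. Sytox Green on both supplies landmarks. Before generating masks, make sure that the off-tissue waveguide on the actin chips has no spots.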